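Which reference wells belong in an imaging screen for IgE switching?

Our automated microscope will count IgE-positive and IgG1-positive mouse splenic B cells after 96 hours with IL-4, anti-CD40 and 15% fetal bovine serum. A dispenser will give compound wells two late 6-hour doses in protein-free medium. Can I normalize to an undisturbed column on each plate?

Best answer: Screens commonly normalize to undisturbed wells and use IgG1 to flag general harm, but here that makes inert compounds look IgE-selective. Your dosing removes the serum's glucocorticoid activity, which lowers IgE switching in these cells and hardly touches IgG1, whatever instrument counts them.

Put 100 ng/mL corticosterone or dexamethasone in the dosing medium both times, alongside the stimuli, then wash back into serum. Either restores IgE switching without the albumin in B-27. Normalize to vehicle wells that get exactly the same medium changes and steroid.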